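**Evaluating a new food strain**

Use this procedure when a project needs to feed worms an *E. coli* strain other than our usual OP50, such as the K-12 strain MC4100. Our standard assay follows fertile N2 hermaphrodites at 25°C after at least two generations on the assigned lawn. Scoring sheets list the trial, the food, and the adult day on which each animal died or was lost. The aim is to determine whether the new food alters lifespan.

A quick logrank test may suggest "no difference" even when mean lifespans are a day or two apart. Food mostly shifts early deaths under these conditions, and later deaths obscure the shift.

1. Record the generalized Wilcoxon test as primary beforehand. It emphasizes early deaths, and choosing afterward inflates false positives.
2. Run the foods together, preferably in at least five independent trials, so that batch variation cannot mimic diet.
3. Run `survdiff(Surv(day, dead) ~ food + strata(trial), data = sheet, rho = 1)` in R. Correct for multiple comparisons when testing several foods.
4. Also report `rho = 0`, because logrank better detects proportional or late effects.
5. State the Kaplan-Meier mean difference, its confidence interval and the ages at 75% mortality, because a p-value cannot show that foods are interchangeable.
6. Plot trial-averaged daily mortality, −ln(1 − deaths/number at risk), against age on a log axis. The early pattern rests on limited evidence, so check that the lines separate and then converge. If confirmed, report altered early mortality without claiming altered aging.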